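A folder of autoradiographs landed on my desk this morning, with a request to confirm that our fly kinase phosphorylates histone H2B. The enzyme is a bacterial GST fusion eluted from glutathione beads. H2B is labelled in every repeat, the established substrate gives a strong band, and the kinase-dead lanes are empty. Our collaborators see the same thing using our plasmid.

Every result here comes from the fusion, including our collaborators' result. A GST preparation can label an extra substrate while acting normally on the established one, and killing the active site would erase both signals. I need to see whether H2B labelling survives without GST.

I will cleave half of one preparation, clear away tag and protease, mock-treat the rest, and inspect both on a stained gel. I will also make a FLAG-tagged version. Each form gets both substrates, at matched molarities, times and exposures within the linear range. After subtracting background, I will divide the H2B signal by the established substrate's signal.

A steady ratio supports direct phosphorylation in vitro. Losing only H2B means the detectable activity depends on the tagged preparation, whereas losing both suggests I damaged the enzyme. I will try nucleosomes too, since free histones may behave differently.

How often tags mislead is unknown, so the band may well be genuine. Today I can confirm only that the GST-fusion preparation labels H2B, with tag independence untested.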